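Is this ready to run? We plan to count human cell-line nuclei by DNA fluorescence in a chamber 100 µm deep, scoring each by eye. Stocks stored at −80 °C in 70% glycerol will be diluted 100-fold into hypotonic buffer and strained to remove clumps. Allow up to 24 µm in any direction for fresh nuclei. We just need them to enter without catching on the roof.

Reply: Aggregates blocking the entrance are the commonest concern, but your straining step covers that. You are also judging a fit from dimensions taken before storage, which can fail when a sample doesn't return to its former state. Indeed, nuclei kept this way can stay about a quarter narrower and a third lower after dilution, for reasons unknown. That would matter in a snug trap, which needs them to be large enough to hold.

Your chamber only needs them to be small enough to enter. The largest fresh nucleus already clears the roof easily, and shrinkage can only add room. Go ahead as written: mix the suspension, load it, let the nuclei settle and count.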